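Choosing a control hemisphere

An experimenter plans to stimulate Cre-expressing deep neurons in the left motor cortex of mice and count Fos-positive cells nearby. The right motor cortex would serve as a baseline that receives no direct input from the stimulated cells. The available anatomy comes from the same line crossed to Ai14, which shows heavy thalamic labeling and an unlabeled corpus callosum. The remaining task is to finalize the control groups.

Trace these neurons with a strong, unilateral Cre-dependent GFP virus before accepting the right cortex as a baseline. Ai14 may label the main pathway brilliantly yet miss a diffuse one, so the proposed control could receive direct input. Include large injections, allow three to four weeks, and check that infected somata are reporter-positive and limited to the intended layer on the left. Inspect consecutive sections through the right motor cortex, even if the midline looks empty. If green branches appear there, or the question remains unresolved, take the baseline from separate sham-stimulated animals.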